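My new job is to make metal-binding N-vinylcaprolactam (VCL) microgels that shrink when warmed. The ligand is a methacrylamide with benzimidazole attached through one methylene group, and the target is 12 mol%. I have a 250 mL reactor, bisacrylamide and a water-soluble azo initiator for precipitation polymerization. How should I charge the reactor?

The more reactive partner here also has a hydrophobic ring hugging the backbone. A monomer that gets ahead sets the character of the young particles, and may leave them inhospitable to a slower one. If my ligand does that to VCL, charging everything together would cost me the shrinkage.

Short-spacer pyrazole methacrylamides can exclude VCL almost entirely at 15 mol% in batch, while still giving uniform spheres. Excessive chain hydrophobicity is probably responsible, so benzimidazole is suspect, though I don't know that it behaves alike.

I'll start VCL and crosslinker alone and add the ligand about three minutes after initiation. With pyrazoles, that only lessens the enrichment, so I'll tune the delay using quantitative proton NMR of dialyzed, dried product. I'll compare sizes at 20 and 50 °C and take micrographs, since late addition can alter shape. If VCL remains scarce, I'll try a long-spacer methacrylate version of the ligand.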